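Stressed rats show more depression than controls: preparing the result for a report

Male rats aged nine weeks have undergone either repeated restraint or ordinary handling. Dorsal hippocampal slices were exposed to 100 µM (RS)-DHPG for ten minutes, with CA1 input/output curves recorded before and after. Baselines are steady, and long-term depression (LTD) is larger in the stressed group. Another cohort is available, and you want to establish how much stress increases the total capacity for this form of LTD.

The present recordings cannot establish capacity, because 100 µM induces only about half of maximal LTD. The EC50 is around 120 µM dorsally and 70 µM ventrally, so you are working on the steep part of the curve. Greater sensitivity and a higher ceiling look alike there. Use the next cohort to separate them.

1. Extend the concentration range, which is the essential correction. Treat separate slices from each group with vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM for ten minutes. If only one concentration is possible, choose 1 mM and describe the plateau as unconfirmed. Moving to 200 µM will not reach it.

2. Dissolve the drug freshly in saline and check the pH. You need about 3.7 mg for 20 mL at 1 mM. Making this from a 10 mM aqueous stock would dilute the saline by 10%.

3. Use one cutting method and only the first four or so complete dorsal slices. Ventral tissue depresses more and could create a false group difference.

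4. Stimulate at one to ten times threshold before treatment and 40 minutes after washout begins. Fit lines to field EPSP slope against fibre volley amplitude, then take LTD (%) = 100 × (1 − gradient after / gradient before).

5. Fit each group with LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and the Hill slope h is free. Run separate extra sum-of-squares F tests on the maxima and the EC50 values. A higher maximum supports greater capacity, whereas a lower EC50 indicates greater sensitivity.

6. Report a maximum only if 1 and 3 mM agree and the fitted plateau is well constrained. The suggested range comes from sparse evidence, so repeat this check for any other readout or time point.

7. Verify that fibre volleys remain stable and that mGlu1 and mGlu5 antagonists together prevent the depression, since selectivity at millimolar concentrations is unproven.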